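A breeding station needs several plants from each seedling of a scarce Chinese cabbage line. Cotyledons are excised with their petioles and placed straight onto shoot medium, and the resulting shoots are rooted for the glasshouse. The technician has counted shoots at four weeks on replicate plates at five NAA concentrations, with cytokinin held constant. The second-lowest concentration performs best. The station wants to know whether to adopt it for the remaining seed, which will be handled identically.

Adopt that concentration, provided its advantage is consistent across plates and the shoots are healthy. Calculate total shoots divided by explants for each plate, compare the treatment means with the variation among plates, and confirm that the shoots root normally. If two concentrations cannot be distinguished, choose the one giving sturdier plants.

A hormone series like this can mislead when the medium is destined for Agrobacterium transformation. Infection suppresses regeneration and raises the amount of NAA the tissue needs. In that setting, the series should be run on inoculated cotyledons, and germinating the donors on 50 µM tenoxicam can recover part of the lost yield.

Here the cotyledons pass directly from seedling to shoot medium, both in the test and in production. They never meet Agrobacterium, so the counts already describe the tissue that will be used. There is no infection to compensate for with extra auxin or a seedling treatment. Germinate the remaining seed as usual, use the best medium, and label each shoot with its parent seedling.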